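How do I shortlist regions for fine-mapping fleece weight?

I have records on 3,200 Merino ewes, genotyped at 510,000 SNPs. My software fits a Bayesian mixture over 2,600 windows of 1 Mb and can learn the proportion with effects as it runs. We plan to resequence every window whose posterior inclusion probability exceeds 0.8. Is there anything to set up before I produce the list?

Settle that proportion, P, first, because every inclusion probability depends on it. With roughly 160 SNPs per ewe, a common-variance model may admit nearly every window, probably by fitting noise, and your shortlist would cover most of the genome. Chains can agree on this wrong answer. Giving windows their own variances merely leaves P near where it began.

Run a pilot on about 50,000 evenly spaced SNPs, since dropping markers does not move causal loci. Within an included window of m SNPs, include each with probability min(1, k/m), taking k = 10. Use one effect variance with prior mean Va/(H × P₀ × 2,600 × k), where Va is additive variance, H is mean heterozygosity and P₀ is the start. Try starts of 0.04 and 0.4, drawing P from Beta(1 + w, 2,601 − w) for w included windows.

Then restore all SNPs, fix P at the pilot mean, set k = 2 and recalculate the variance prior. Favour regions that also pass at both pilot credible limits.

Support comes from limited simulations, so check that you can recover a known P from traits simulated on your ewes' genotypes.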